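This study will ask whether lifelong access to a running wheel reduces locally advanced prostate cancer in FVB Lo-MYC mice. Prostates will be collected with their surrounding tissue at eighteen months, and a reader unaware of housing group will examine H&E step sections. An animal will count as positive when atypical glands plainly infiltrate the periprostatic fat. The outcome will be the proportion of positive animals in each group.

Carcinoma will be diagnosed on H&E alone. Overcounting is a risk in this model when cancer is inferred from loss of smooth muscle actin, since cribriform intraepithelial lesions often lose most of their sheath without visibly invading. Our endpoint requires plain infiltration of fat, which a lesion confined to its gland cannot meet. A basal cell stain would merely confirm the diagnosis. We will therefore score each mouse once, using equally spaced levels, and report the difference in proportions with its 95% confidence interval.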